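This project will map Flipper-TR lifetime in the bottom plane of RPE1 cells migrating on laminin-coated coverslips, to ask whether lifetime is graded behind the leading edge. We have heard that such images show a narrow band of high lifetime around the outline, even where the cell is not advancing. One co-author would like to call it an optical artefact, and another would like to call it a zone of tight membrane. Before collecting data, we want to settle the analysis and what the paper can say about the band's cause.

The paper will state plainly that cells on glass show a rim 1–2 µm wide, that it occurs at retracting edges in RPE1 and U2OS, and that it survives actin arrest in micropatterned HeLa. An edge peak alone therefore does not demonstrate protrusive tension.

On the cause, we will write: "The rim probably arises because the optical slice at the outline includes upward-curving membrane of higher lifetime, although a local change in packing or tension is also possible." In support, we can note that upper membrane in HeLa reads about 0.25 ns longer than membrane next to glass. Neither co-author's description will appear as fact.

The analysis is the same under either explanation.

1. We will acquire frames every 10 min to avoid phototoxic actin arrest.
2. Edge segments moving outward faster than 0.2 µm/min will count as protruding, and those moving inward faster than that as retracting.
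3. For both classes, we will plot lifetime against distance from the outline over at least 10 µm. Edge-minus-centre values would mix the rim with any longer gradient.
4. We will apply 1 µM latrunculin A for 30 min and profile the cells that stay spread.
5. We will take the rim's width from those cells, or use 2 µm if too few remain, and fit slopes only beyond it. The methods will note that this also discards any real signal in the excluded band.

We expect a roughly linear decline over about 10 µm behind protrusions. It probably requires polymerization, since blocking polymerization flattens the longer gradients over non-adhesive areas in micropatterned HeLa. If latrunculin removes our slope, we will call it actin-dependent. Persistence of the narrow peak will not be presented as proof of an optical origin.

Results will be given in lifetime units unless we calibrate against tension, and the main claim will rest on the slope beyond the rim, shown alongside retracting and arrested profiles.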